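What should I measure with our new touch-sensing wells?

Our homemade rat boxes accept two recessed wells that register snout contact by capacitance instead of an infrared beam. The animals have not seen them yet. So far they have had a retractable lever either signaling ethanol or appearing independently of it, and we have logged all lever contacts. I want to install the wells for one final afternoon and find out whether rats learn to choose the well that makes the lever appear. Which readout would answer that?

Extend that afternoon to about four consecutive daily sessions, all without ethanol. Whichever sensor counts the pokes, an ethanol cue may yield no preference initially and support one in only some later sessions. Your controls protect against false positives, but they cannot rescue a test that ended too soon.

Your readout is the paired group's active-minus-inactive count, less the same difference in unpaired animals. Analyze well, group and day jointly, choosing contrasts in advance and adjusting for their number. Make one contrast between paired rats that engaged the lever in training (sign-trackers) and those that did not, as the effect may be limited to the former. Keep logging contacts with the earned lever too. These can separate groups immediately, although they show attraction without establishing reinforcement.

If both wells start busy and only later diverge, do not conclude that novelty concealed the preference. That account is unproven, and gradual learning fits too. Nor does briefly introducing the wells beforehand ensure a first-day result.

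Verify the time course on your rig, because findings vary. Evidence for the lag comes from a single laboratory using ethanol, whereas food cues in other hands commonly succeed in one session with no habituation reported.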